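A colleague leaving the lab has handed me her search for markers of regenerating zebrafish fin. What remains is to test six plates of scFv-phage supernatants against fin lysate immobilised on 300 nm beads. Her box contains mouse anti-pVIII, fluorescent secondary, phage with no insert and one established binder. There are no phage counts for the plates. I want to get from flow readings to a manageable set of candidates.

I'll add the primary while the supernatant is still on the beads, and save washing for later. Clearing the liquid first feels cleaner, but phage clinging nonspecifically would survive the rinse and light up, letting abundant nonbinders masquerade as hits. Phage left in solution probably act as a sink for extra antibody. That idea hasn't been tested, though the competition can leave ample signal for finding binders.

Fin lysate is new territory, so her no-insert phage comes first, spanning 10^8 to 10^10/mL under both staining orders. The most even background decides, and her binder tells me whether positives stay visible. Raising the antibody concentration would mean repeating this check.

For the plates, I'll combine 40 µL of beads, holding about 200 ng of lysate protein, with 100 µL of each supernatant overnight at 4°C. I'll bring anti-pVIII to 1 µg/mL, shake for one room-temperature hour, spin at 8,000 × g for 10 minutes and rinse once in PBS. Secondary follows at roughly 4 µg/mL. Twice the controls' average geometric mean is my arbitrary threshold for titring, sequencing and staining fins.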